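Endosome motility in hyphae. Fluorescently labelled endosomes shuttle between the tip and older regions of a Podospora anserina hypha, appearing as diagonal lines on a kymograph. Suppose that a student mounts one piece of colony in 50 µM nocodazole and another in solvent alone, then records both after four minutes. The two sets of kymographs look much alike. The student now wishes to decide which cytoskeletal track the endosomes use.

Microtubules cannot be excluded until they are shown to be gone. In this fungus, bundles may remain at 175 µM, well above yeast doses, and prompt removal calls for approximately 350 µM. Starting from a 33 mM DMSO stock, which keeps solvent near 1%, prepare roughly twofold dilutions spanning 350 to 30 µM. Examine hyphae expressing fluorescent tubulin four minutes after mounting. Repeat the endosome recordings at the lowest concentration that eliminates bundles, alongside solvent-matched controls. Because laboratories disagree on the requirement, confirm it in the cell type being filmed.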